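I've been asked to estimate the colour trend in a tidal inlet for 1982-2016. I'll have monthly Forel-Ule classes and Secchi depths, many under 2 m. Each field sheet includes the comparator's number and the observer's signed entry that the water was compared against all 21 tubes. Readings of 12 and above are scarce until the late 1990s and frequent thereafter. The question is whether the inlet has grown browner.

Most people would start by regressing colour class on time, with terms for season. Is there any reason for me to do otherwise?

There would be if I didn't know what the observers had used. Old colour series can lack classes 12-21 for years even though the water was turbid. That could mean the Ule set, which supplies those classes, was seldom brought out, or that the murky water was greener. The readings alone can't distinguish these, and a trend across the transition would remain unresolved.

Here, though, the sheets record comparison against all 21 tubes on every visit, including the early ones. That is direct evidence of which sets were used. The observers had the brown tubes in front of them and chose greener matches. I therefore have no reason to cut those years or substitute Secchi depth, which would only tell me about clarity.

Why the colour changed is a separate question. I'll remove invalid entries, fit the whole series allowing for season and autocorrelation, and report the slope with its interval.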